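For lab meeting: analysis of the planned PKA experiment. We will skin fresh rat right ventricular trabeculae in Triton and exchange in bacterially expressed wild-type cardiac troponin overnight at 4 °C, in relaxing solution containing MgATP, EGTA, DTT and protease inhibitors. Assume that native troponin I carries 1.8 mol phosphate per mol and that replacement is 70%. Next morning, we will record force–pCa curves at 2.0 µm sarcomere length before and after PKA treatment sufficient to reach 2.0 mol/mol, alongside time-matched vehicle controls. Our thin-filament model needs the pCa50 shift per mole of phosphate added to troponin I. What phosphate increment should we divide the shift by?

Let's start with the bookkeeping. Bacterial troponin arrives unphosphorylated, so 70% replacement leaves 0.30 × 1.8 = 0.54 mol/mol, and reaching 2.0 adds 1.46. That holds only if neither troponin pool gains or loses phosphate overnight.

Could we lose some? Triton removes soluble enzymes, but some phosphatase stays with the myofilaments, and protease inhibitors will not stop it. That error is bounded, since even complete dephosphorylation only raises our increment to 2.0.

Could we gain some? Skinning does not necessarily remove anchored kinases either, and PKA is among those associated with cardiac myofilaments. We are supplying MgATP and an excellent unphosphorylated substrate for the whole night. EGTA suppresses calcium-dependent kinases but not PKA. Cold and the loss of cAMP should slow it considerably, yet even low activity has many hours to act. How much survives in our trabeculae is a guess, but the error in this direction can be large. If the morning baseline were 1.3, for example, our true increment would be 0.7, and dividing by 1.46 would understate the shift per phosphate about twofold.

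Our force controls would not warn us. Vehicle-treated trabeculae correct for rundown, but they have been through the same overnight incubation. Knowing that replacement is 70% tells us which protein is present without telling us its phosphorylation, and the endpoint is 2.0 wherever we started. PKA also phosphorylates myosin-binding protein C and titin, which qualifies attributing the whole shift to troponin I but does not change this denominator.

So there is a real risk that 1.46 is wrong, by enough to distort the model, and the stated numbers cannot supply a safe replacement. We should quench the vehicle and PKA trabeculae straight after mechanics and quantify unphosphorylated, mono- and bisphosphorylated troponin I on Phos-tag blots. We then divide the vehicle-corrected pCa50 shift by the measured difference, which is 2.0 minus the vehicle value if PKA reaches its target.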